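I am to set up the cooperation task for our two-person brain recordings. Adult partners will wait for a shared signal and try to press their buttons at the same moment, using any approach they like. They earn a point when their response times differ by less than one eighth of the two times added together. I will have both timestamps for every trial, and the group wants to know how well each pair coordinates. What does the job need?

First I need to know how the points get earned. Adult couples left to choose often just react as fast as possible, which wins somewhat over half the time. Deliberate waiting scores better still, and enlarges the allowed gap without necessarily bringing the presses closer. So I can't equate points with coordination.

Labs get different results here, which makes a pilot my first job. I'll plot response times (RTs) and raw gaps beside wins, count the racing pairs, and see how often they succeed.

If racing is frequent and pays, I'll try a tighter margin for quick presses. Each RT under 1.6 s becomes A = (exp(RT) − 1)/2.5, in seconds, while longer ones keep A = RT. A point then requires |RT1 − RT2| < (A1 + A2)/8. I'll tell players that speed makes winning harder, keeping the formula and breakpoint to myself. That isn't proven to reduce racing, so it would need a second pilot.

If racing is rare or mostly loses, I'll keep our rule. Either way, I'll report RTs, gaps and how many pairs raced.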